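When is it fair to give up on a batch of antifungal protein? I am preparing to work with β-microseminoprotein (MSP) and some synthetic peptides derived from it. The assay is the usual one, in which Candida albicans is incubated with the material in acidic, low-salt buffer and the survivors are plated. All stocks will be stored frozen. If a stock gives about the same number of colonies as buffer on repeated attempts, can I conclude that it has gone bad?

No, try it with EDTA first. Purified MSP can do nothing in that assay and still kill when the chelator is present, so repeating the buffer comparison may just repeat a misleading answer. Acidic conditions weaken calcium's inhibition of MSP without eliminating it, and samples can carry metals you never added.

Prepare four tubes containing buffer, EDTA, your material, and your material with equimolar EDTA. For the whole protein, use 25 µM of each at pH 4. For a peptide, choose a dose and pH that worked before. Incubate 4,000–10,000 cells per tube for four hours at 37°C, plate them, and judge the combination against EDTA alone. Cut the EDTA dose and start again if it kills by itself.

The evidence that stored peptides recover this way is thin, so do not count on full potency. Trace metal might explain their decline, or EDTA might make the fungus vulnerable to partly deteriorated peptide. These tubes cannot separate those explanations.

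If nothing kills, confirm the assay with active material before replacing the stock. If only the combination kills, note that requirement and keep the stock for experiments where EDTA is acceptable.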